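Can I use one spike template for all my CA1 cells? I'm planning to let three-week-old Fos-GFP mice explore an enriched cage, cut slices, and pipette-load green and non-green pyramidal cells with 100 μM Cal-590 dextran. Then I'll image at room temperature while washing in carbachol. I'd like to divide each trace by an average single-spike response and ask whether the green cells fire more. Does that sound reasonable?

That risks shortchanging the green cells. In this preparation they give lower peak ΔF/F than their neighbours for an equal spike count. Their decay is similar, so your template could fit beautifully and still miscount.

Calibrate each group on your rig, in carbachol, using neighbouring cells from several mice. Patch them and drive 1, 3, 5, 7 and 9 spikes (50 Hz, 4-ms pulses). Compare peak and area per recorded spike, plus the share of spikes your template recovers at your usual noise. A tight match lets you keep one template for those conditions and that delay after induction.

If they differ, take g as green area per spike over non-green area per spike. Divide your green/non-green ratio of integrated ΔF/F per second by g. I'd try this first, but it isn't proven, and it relies on near-linear responses and a stable g. Include between-mouse uncertainty, with a range if g shifts with train length.

You could also count spikes in cell-attached mode. Without either measurement, present the result as fluorescence only.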